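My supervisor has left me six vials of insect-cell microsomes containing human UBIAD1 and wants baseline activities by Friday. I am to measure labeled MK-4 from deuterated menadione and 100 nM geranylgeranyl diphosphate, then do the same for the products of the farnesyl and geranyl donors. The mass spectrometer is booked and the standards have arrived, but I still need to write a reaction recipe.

Most people would start with millimolar MgCl₂, as for other UbiA-family enzymes. Here that would cost me MK-4, which peaks with no magnesium added, although both shorter donors give more product up to 30 mM.

My base will therefore be just 100 mM Tris-HCl, pH 8.5, and 1 mM DTT. I will try each donor with 0, 0.1, 1, 10 and 30 mM MgCl₂ and choose its level individually. Since labs disagree, I will let those tubes decide, and retest magnesium and pH whenever the preparation changes.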